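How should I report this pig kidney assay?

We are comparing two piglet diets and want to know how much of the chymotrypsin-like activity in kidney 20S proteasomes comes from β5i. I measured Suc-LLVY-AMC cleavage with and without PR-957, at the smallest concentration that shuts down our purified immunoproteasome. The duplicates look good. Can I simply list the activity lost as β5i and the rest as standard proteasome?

Best answer: Not yet. Kidney can contain β1–β2–β5i intermediate proteasomes, which need more PR-957 than immunoproteasome does. Whatever survives of their activity gets counted as standard, so you underestimate β5i. Titrate purified β1–β2–β5i and standard proteasome from about 10 nM to 10 µM under matched conditions. Repeat your assay at a dose that fully blocks the former while sparing the latter. Without that intermediate reference, use the highest dose sparing standard proteasome and report a lower bound. The evidence comes from engineered human cells, so check the shift with pig subunits.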